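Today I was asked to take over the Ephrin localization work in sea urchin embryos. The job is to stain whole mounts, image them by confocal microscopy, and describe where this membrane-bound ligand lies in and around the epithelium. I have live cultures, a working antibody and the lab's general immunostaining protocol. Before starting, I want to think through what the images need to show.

A membrane-bound ligand can go wherever the membrane goes, so I need to keep the whole cell surface. Here that includes cytonemes, delicate basal processes reaching as far as 15 µm into the blastocoel and bearing most of the Ephrin signal. Standard formaldehyde fixes and methanol won't keep them. What worries me is that I'd still see the expected ectoderm stained, and I'd believe the picture.

I'll use PEM to hold the cytoskeleton together, starting with 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8, plus fresh 4% formaldehyde. Seawater calcium eats into the EGTA, so I'll drain the embryos well before adding at least 20 volumes. They get 20 minutes at room temperature, then gentle PBS washes, blocking and antibody.

I trust the buffer choice and timing more than those generic concentrations, so I'll first look for long projections in phalloidin-stained spares. My final stacks must extend at least 15 µm below the ectoderm. Any Ephrin threads should contain actin, and the ventral ones should have no Ephrin.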